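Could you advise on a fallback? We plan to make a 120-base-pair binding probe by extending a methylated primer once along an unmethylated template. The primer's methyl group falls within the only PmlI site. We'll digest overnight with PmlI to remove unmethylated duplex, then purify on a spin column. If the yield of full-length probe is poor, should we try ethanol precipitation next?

Your cleanup relies on one small modification making the product untouchable. Measures that suppress an activity often leave some behind, and a long exposure lets its effects accumulate. Fly geneticists meet this when a drug-stabilised repressor is meant to hold gene knockdown off until adulthood: at 25°C enough escapes that the flies can emerge already impaired.

Your restraint is a methyl group on just one strand, and it must hold all night. If it doesn't, you will destroy probe and blame the column.

Eco72I, which recognises the same site, cuts roughly half of such hemimethylated DNA at 1.8 units per pmol in 16 hours at 37°C, whichever strand is marked. PmlI may differ, so test it before changing the purification. Digest unmethylated, top-methylated, bottom-methylated and fully methylated duplexes under your conditions, and load them straight onto a gel. If the one matching your probe is cut, look for a dose that spares it while clearing unmethylated DNA. Failing that, drop the digest.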